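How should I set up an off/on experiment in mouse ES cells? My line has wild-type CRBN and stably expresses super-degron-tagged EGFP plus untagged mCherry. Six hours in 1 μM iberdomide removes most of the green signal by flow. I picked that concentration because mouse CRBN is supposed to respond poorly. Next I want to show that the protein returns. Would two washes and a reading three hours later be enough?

Drop to 10 nM first. After 0.1–1 μM, expect an encouraging increase at 3 h that recedes by 6 h, so your proposed reading could mislead you. Another wash at 2 h does not appear to help. Lingering drug is a possible explanation, though it has not been established.

You sacrifice little by using less. Even with wild-type mouse CRBN, 10 nM halves tagged EGFP in around half an hour and removes nearly nine-tenths in 6 h. Roughly 70% of baseline should be back 3 h after washout and still be there the next day.

Run 1, 3, 10 and 30 nM for 6 h, then rinse all of them into drug-free medium. Include equally washed vehicle wells and wells left in drug. Measure before dosing and at 0, 3, 6 and 24 h after rinsing. From geometric means of mCherry-positive cells, calculate (EGFP − background)/mCherry and divide by vehicle. Use the smallest dose that depletes adequately and whose later readings hold near or above the 3 h reading.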